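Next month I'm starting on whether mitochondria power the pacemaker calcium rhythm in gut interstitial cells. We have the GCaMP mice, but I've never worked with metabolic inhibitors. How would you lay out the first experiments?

I'd first separate ATP supply from mitochondrial calcium handling. Use pinned jejunal muscle at 37 °C with 1 µM nicardipine to limit movement, and confirm that the rhythm survives 40 minutes in 0.1% DMSO.

Record ten minutes of baseline, then perfuse one treatment per preparation for 20 minutes: oligomycin (5 µM) to block ATP synthase, FCCP (1 µM) to depolarise mitochondria, or both, since oligomycin stops depolarised mitochondria consuming ATP. Compare frequency, amplitude and resting fluorescence across about five mice.

Failure in oligomycin may mean ATP dependence, but oligomycin can also suppress oscillations by raising reactive oxygen species (ROS). This may not hold in interstitial cells, so measure total ROS and repeat each drug with the antioxidant MitoTEMPO (10 µM). Rescue implicates ROS.

Failure only with FCCP present suggests calcium handling. Confirm with antimycin A (5 µM, also a ROS source), because FCCP acidifies cells and dims GCaMP. If oligomycin does nothing, replace glucose with pyruvate to test for glycolytic compensation. Rinse tubing with ethanol afterwards, as these drugs stick.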